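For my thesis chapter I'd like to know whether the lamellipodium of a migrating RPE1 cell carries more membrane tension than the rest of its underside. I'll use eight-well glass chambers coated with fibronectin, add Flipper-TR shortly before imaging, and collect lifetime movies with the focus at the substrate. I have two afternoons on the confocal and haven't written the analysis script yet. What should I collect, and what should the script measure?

I should measure the inward slope beyond the outer 2 µm, and check it against retracting edges and actin-arrested cells. A high value at the lamellipodial tip won't answer the question. RPE1 cells on glass show a 1–2 µm rim of longer lifetime even where they pull back, and micropatterned HeLa retain the rim with actin arrested. The signature I'm after is a roughly straight decline spanning about 10 µm.

On both afternoons I'll collect one frame per 10 min to avoid phototoxic actin arrest. I'll finish each well with 1 µM latrunculin A for 30 min and reimage whichever cells are still spread.

The script will label edges as protruding or retracting above 0.2 µm/min, extract profiles at least 10 µm deep, and fit them without the outer 2 µm, sacrificing any real signal there. The long decline probably needs polymerization, and if the drug erases it I can say that it depends on actin.

I'll build the chapter around those three sets of slopes, and describe them as lifetime gradients until I have a tension calibration.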